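A hasty reader sees a yeast mutant gain little volume before committing to division, and concludes that it has lost a brake. But gain depends on growth rate as well as waiting time. The mutant may simply grow slowly.

In fly gut stem cells, convoluted outlines suggest a shape defect. Yet larger cells are more convoluted anyway, and the death inhibitor DIAP1 can enlarge cells for unexplained reasons. Both measurements have a second ingredient.

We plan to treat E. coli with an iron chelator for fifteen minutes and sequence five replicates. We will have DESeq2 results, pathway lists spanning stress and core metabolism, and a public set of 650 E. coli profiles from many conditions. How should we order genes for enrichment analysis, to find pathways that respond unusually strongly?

The obvious choice, fold change, is also a mixture, and groups can stand out through the wrong ingredient.

| Case | Score | Intended property | Other ingredient |
|---|---|---|---|
| Yeast | Volume gain | Timing | Growth rate |
| Fly | Convolution | Deformity | Size |
| Bacteria | Fold change | Unusual response | General variability |

Raw ranking would favour habitually variable pathways and miss constrained ones. Where the cell biologists can switch measures or match sizes, we should remove this plasticity by regression.

Estimate it from the public profiles as each gene's standard deviation of log expression, adjusted for its mean. Among significant genes, fit absolute log fold change against plasticity on log axes (LOESS, span 0.5), separately for each direction. Order genes by the signed, detrended scores, and report unadjusted enrichment alongside.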